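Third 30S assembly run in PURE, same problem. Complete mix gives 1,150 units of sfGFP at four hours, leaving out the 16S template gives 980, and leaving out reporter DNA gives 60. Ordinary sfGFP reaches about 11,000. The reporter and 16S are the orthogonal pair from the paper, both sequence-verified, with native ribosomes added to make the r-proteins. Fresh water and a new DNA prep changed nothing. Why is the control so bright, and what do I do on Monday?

Most likely your native ribosomes are translating the orthogonal reporter. Published pairs can leak roughly 9% in PURE, though this varies between labs, and your extra 170 units don't yet demonstrate assembly.

On Monday:

1. Titrate native ribosomes at full, one-third and one-tenth strength, with and without 16S template, in triplicate. Choose the best ratio, since r-protein synthesis will fall too.
2. Check the reporter's leader and early codons for native Shine-Dalgarno-like sites, and recode any.
3. Order a reporter with the standard strong Shine-Dalgarno complemented at unchanged spacing, which native 16S should barely pair with. Silence isn't guaranteed, so test it on native ribosomes. If it's quiet, complement your anti-Shine-Dalgarno to match and supply bS1, which this pair needs.
4. Start cloning C1192U into your 16S for spectinomycin resistance. Make r-proteins for two hours, then add reporter and spectinomycin, titrated from 10 to 500 µM to silence the control.

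If the control drops but no difference emerges, assembly is limiting. Supply purified 30S proteins to separate poor protein synthesis from inactive 16S, and make sure 50S is available.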